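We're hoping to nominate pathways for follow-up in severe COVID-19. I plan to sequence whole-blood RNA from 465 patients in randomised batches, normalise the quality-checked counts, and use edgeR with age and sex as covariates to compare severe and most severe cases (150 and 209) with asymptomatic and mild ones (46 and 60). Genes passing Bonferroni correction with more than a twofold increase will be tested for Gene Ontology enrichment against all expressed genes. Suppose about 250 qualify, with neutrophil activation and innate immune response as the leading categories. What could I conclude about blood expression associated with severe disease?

You could conclude that severe COVID-19 is associated with markedly higher whole-blood expression of a set of genes enriched for neutrophil activation and innate immunity, after adjustment for age and sex. Those are reasonable pathways to nominate for follow-up.

The design supports that reading well. Comparing 359 patients with 106 gives good power for twofold changes, and Bonferroni correction together with the fold-change threshold makes it very unlikely that chance accounts for much of a 250-gene list. Randomised batches keep technical variation from tracking severity. Using expressed genes as the background also matters, because immune categories would look enriched in almost any blood gene list tested against the whole genome.

The natural question is whether the signal simply reflects more neutrophils, since severe disease commonly brings neutrophilia and lymphopenia. Some of it probably does. As a rough guide, a rise from 60% to 85% of leukocytes is only about 1.4-fold, although the change in their share of RNA can be larger, and immature neutrophils entering the circulation can raise granule gene transcripts many times over. This would matter if you claimed that each neutrophil had become more active. Your question concerns expression in blood, however, and both altered cell numbers and altered cell states are real contributions to that. Either would direct your follow-up towards neutrophils.

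When you report the result, remember that Gene Ontology categories overlap, so the two leading terms may rest partly on the same genes, and that your filter describes increases only. I would list the genes driving each term with their fold changes, and describe the finding as a neutrophil and innate immune expression signature associated with severe disease. The strongest of those genes are your first candidates for work on whether this response contributes to severity or follows from it.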